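A crystallographic fragment screen is meant to find small molecules bound to a protein, by spotting density that stands out from the average crystal. Yet mobile loops also stand out, and can supply most of the apparent hits. Fragment-free crystals provide a check.

Single-nucleus genotyping is meant to find mutant cells. Accepting every well-supported, barcoded molecule can find too many, possibly because amplification and barcode errors create spurious ones. Lineages that should lack the mutation provide a check. In each method, many ordinary observations yield enough false exceptions to mislead.

**Exercise.**

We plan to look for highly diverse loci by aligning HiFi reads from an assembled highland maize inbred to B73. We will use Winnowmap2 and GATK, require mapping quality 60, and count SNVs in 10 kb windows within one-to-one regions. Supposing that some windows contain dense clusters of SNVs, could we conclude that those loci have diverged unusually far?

**Solution.** Here too, whatever stands out is accepted without measuring false calls. Reads from sequence missing in B73 can map confidently onto related repeats in trusted windows. Like mobile loops or spurious molecules, they look like the thing sought, so ordinary loci would be reported as hotspots. This can damage accuracy more than polyploidy does.

The conclusion must therefore wait. Realign with minimap2 and score both call sets against the assembly. On modest evidence, expect Winnowmap2 to have lower F1 in divergent plants, although the two are level in humans. Then simulate reads from the inbred at 10-fold and 30-fold coverage, with and without a filter retaining those that derive over half their bases from one-to-one regions. Clusters that disappear on filtering and lack assembly support indicate misplaced reads.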